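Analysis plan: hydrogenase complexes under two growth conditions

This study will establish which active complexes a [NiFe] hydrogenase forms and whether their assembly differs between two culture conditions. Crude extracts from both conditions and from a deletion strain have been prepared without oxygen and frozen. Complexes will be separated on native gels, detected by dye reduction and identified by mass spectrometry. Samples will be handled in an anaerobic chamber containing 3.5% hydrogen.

The primary inventory will come from gels stained under 100% H2. At room temperature, dissolved hydrogen is approximately 0.8 mM times its partial pressure in atmospheres, so chamber gas provides about 28 µM, roughly thirtyfold less than pure gas. Hydrogen both feeds the reaction and helps reactivate oxidized enzyme. Because complexes differ in their response, staining in the chamber could omit a major form or mimic an assembly defect.

1. We will run duplicate chilled, anoxic Blue Native gels carrying all three extracts at equal loads, using 200–400 µg per lane if the enzyme is scarce.
2. Inside the chamber, we will seal one gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen.
3. We will flush the vessel with pure hydrogen at a safely vented station and maintain that atmosphere throughout staining.
4. We will photograph it at intervals, without admitting air, until no new bands appear.
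5. The duplicate will receive the same dye for the same time under chamber gas, solely to identify forms that need high hydrogen.
6. Every active band absent from the deletion lane, however faint, will be excised for mass spectrometry.

Bands will be labelled by apparent mass, then compared with summed subunit masses, allowing repeated subunits. Compositions will remain provisional because active and inactive complexes can migrate together, small subunits can escape detection, and some subcomplexes may arise during electrophoresis. A lost band will be interpreted as disassembly only if subunit distributions across the sliced lane also shift.

Support for the gas effect is qualitative, limited to one enzyme and without an established mechanism, so our matched duplicate will test whether it applies here. The inventory will describe forms capable of activity. Any claim about physiological function will require staining at lower hydrogen pressures.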